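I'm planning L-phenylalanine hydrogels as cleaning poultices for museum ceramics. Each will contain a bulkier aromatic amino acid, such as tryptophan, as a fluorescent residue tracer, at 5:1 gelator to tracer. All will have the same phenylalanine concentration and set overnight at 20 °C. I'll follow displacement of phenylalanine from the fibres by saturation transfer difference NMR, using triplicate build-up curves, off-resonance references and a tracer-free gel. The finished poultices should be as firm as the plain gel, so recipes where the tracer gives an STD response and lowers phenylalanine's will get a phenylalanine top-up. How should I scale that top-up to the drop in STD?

To scale a top-up, I need the drop in STD to measure lost fibre material, and that loss to predict lost firmness. I'll start with what produces the signal. Phenylalanine locked inside fibres is too broad to see in solution NMR. I observe dissolved molecules that have touched a saturated fibre and come away again, so the response depends on accessible surface, exchange rate, relaxation and the size of the free pool.

If tryptophan gains a response while phenylalanine's falls, competition for surface sites is a reasonable reading. Triplicates deal with noise, off-resonance spectra provide the reference intensity, and initial build-up slopes reduce relaxation bias. I can therefore believe the drop relative to the plain gel. But none of those controls connects the exchanging surface population to the mass bearing the load. Tryptophan could cover surfaces while leaving the cores intact. Thicker fibres or slower exchange could also lower the signal, with no weakening at all.

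Could I at least assume that the direction is right? At one tracer per five phenylalanines, there is enough additive to alter nucleation, branching and junctions, which might soften the network or stiffen it. Meanwhile, total phenylalanine and setting temperature are fixed, so fibre mass should stay similar unless the tracer changes how much remains dissolved. Even then, the STD drop would not tell me how much had dissolved. A top-up could thus overstiffen a sound poultice and leave more residue on the ceramic, while a gel weakened at its junctions might never trigger my rule.

I have no defensible conversion from STD drop to added phenylalanine, and using one risks correcting the wrong recipes. I'll compare each tracer recipe with the plain gel by oscillatory rheology after the same overnight set at 20 °C. Only those that are actually softer will get a top-up, sized from a short concentration series with the ratio held at 5:1.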